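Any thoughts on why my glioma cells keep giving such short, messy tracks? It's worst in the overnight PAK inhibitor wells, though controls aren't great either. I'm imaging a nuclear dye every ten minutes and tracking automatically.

My first suspect is the tracker losing cells, with dye or light toxicity making things worse, since your controls suffer too. Overlay the tracks on one control and one inhibitor movie and watch where about 20 of them end.

If healthy nuclei carry on under new identities, fix the linking. Glioma nuclei can jump 10 to 20 µm in ten minutes, so image every five, start with a linking distance around 20 µm and allow two-frame gaps. Seed sparsely enough that nuclei rarely touch. StarDist detection in TrackMate helps with touching or misshapen nuclei.

If nuclei fade, the dye is bleaching or being pumped out. If cells slow, round up or fragment, suspect toxicity, especially with Hoechst and violet or UV light. Use a far-red dye such as SiR-DNA at 100 to 250 nM with minimal exposure, or switch to H2B-mCherry. Comparing with unstained and unilluminated wells at the end will show whether the dye or light is responsible.

Overnight PAK inhibition may also kill or detach cells, so add a death marker, titrate down and try a window of two to six hours after dosing. If cells are healthy but barely moving, centroid jitter will make real slowing look messy.

Before rerunning, track 20 cells per condition by hand as a benchmark. Avoid simply discarding short tracks, which biases the comparison.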